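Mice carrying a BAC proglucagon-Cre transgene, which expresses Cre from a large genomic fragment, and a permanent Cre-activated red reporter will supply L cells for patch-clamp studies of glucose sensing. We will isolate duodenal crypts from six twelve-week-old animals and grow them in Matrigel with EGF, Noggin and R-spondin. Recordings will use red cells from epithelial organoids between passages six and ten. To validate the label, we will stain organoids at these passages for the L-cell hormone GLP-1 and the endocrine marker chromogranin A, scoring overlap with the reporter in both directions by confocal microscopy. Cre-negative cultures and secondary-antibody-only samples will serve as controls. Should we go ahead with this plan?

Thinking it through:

Each recording will come from a cell chosen because it is red, and red means that Cre was active at some time in that cell or an ancestor. We want it to mean that the cell is an L cell now, so the question is how far those two could drift apart by passages six to ten.

The most serious possibility is that Cre fires briefly in a stem cell. The label would pass to all its descendants, and repeated splitting could expand that clone until we were patching red enterocytes. Checking only the original tissue would miss this. Our staining, however, is done at the recording passages, where such clones would appear as continuous red patches lacking GLP-1 and chromogranin A, quite unlike scattered endocrine cells.

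A subtler mismatch could arise because enteroendocrine cells change their hormones as they mature, so a red cell might remain endocrine after losing GLP-1. The two stains distinguish that case, and scoring in both directions tells us both how many red cells are L cells and how many L cells escape labelling. Incomplete labelling would mainly cost us recording opportunities. Cre-negative cultures cover reporter leak and autofluorescence, while secondary-only samples cover background from the detection antibody.

The transgene could also label cells outside the gut lining, including pancreatic alpha cells and some neurons, or stray non-epithelial cells through ectopic expression. These should not persist through six passages of isolated crypts in epithelial growth conditions, so they are unlikely to reach our pipette.

That leaves supply. L cells are sparser in the duodenum than further down the gut, but mouse small-intestinal organoids keep generating endocrine cells in EGF, Noggin and R-spondin. Patch clamping needs only modest numbers, and expandable cultures from six animals should provide both enough cells and biological replication.

The plan is sound, and we should proceed as written. With the label tested in the same material we will record from, we have good reason for confidence.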